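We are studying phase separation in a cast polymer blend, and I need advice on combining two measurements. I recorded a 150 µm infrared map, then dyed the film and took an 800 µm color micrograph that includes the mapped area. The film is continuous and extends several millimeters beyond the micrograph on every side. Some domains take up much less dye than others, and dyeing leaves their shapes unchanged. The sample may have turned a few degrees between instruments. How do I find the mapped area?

A hasty analysis might label the pale domains as empty background and penalize matches that put polymer on them. Those domains are real material, so this could push the map away from its correct position.

A background penalty is needed when a small image is searched across a field containing bare support. Mutual information (MI) accepts material lying on that support as agreement, so partly empty windows can win. Your film is continuous and extends past the whole micrograph, which means every candidate pairs polymer with polymer. Ordinary MI is the right score.

1. Preprocess the spectra as you normally would, and resample the micrograph to the infrared pixel size so that paired pixels describe equal areas.

2. Cluster each image by k-means, keeping every pixel. Eight spectral and ten color clusters are a reasonable first try, although a simple blend may need fewer. Let the pale domains form ordinary clusters.

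3. Set up a grid of shifts and angles that covers the possible rotation. Keep the map entirely inside the micrograph so that every score uses the same number of pixels.

4. For each candidate, tabulate p(i,j), the fraction of pixels with spectral label i and color label j. The row and column totals give p(i) and p(j).

5. Calculate MI = Σ p(i,j)·log₂[p(i,j)/(p(i)p(j))] over the nonzero entries, and find its maximum. If the search is slow, begin with a grid fine enough to catch the peak obtained by matching the map against itself, then repeatedly halve the spacing around the best candidates.

6. Overlay the domain boundaries at the winning position and rerun with different cluster counts. Domains in a blend can resemble one another, so inspect the runners-up too. Accept the location when it is stable and individual domain outlines agree across the map.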